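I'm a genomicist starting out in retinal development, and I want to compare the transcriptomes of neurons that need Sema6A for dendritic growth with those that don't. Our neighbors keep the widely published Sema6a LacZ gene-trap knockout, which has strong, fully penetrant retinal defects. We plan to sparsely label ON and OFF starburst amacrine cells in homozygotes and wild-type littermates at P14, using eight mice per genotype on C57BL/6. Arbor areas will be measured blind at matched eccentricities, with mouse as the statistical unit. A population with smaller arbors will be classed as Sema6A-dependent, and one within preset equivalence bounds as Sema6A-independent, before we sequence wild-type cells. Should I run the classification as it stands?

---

Littermates, blinding and matched eccentricities deal with my first concerns about background and measurement, and treating the mouse as the unit avoids inflated significance. Preset equivalence bounds also stop a noisy result from being called independence. ON and OFF cells can still be distinguished by soma position if their dendrites stratify abnormally.

That leaves what the homozygote actually lacks. Calling a population independent assumes that it grew normally without Sema6A. A gene trap intercepts splicing while leaving the coding exons in the genome, so some transcripts can skip the cassette and make normal protein. I don't know how much this allele leaks in the retina. Its strong, fully penetrant defects show that Sema6A falls below what some processes need, but other processes could manage on a small remainder.

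This matters because the two classes make unequal demands on the allele. Smaller arbors support dependence even with partial loss. Normal arbors could mean either no requirement or a lower one. If ON arbors shrink and OFF arbors do not, I might be separating two dependent populations by dose sensitivity. Sequencing wild-type cells would never expose that mistake, since ON and OFF cells will differ in expression anyway.

Would testing for correctly spliced transcript settle it? Finding some would confirm leakage, but a negative result in whole P14 retina could miss an earlier stage or a small source population. The direct test is to remove the gene's function by deletion.

I consider leakage a credible risk, though far from certain, and would not finalize the classification as it stands. I would make the planned measurements, then confirm any apparently independent population in a validated germline deletion null before sequencing under that label.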